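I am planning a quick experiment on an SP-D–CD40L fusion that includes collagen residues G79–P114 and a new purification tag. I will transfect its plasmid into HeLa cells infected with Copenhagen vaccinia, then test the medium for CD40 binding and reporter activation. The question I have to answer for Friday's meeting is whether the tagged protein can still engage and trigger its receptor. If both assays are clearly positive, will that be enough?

Yes, it will. This collagen segment causes trouble when a plasmid ranking is used to pick a recombinant virus, since those viruses yield less protein and lose to a collagen-free linker design. My question is only whether the protein works, and transfection of infected cells answers that regardless of what a recombinant would yield. I will include the untagged fusion as a positive control and medium from infected, empty-plasmid cells as background. If binding and signalling clearly exceed background, I will report the tagged fusion as functional.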